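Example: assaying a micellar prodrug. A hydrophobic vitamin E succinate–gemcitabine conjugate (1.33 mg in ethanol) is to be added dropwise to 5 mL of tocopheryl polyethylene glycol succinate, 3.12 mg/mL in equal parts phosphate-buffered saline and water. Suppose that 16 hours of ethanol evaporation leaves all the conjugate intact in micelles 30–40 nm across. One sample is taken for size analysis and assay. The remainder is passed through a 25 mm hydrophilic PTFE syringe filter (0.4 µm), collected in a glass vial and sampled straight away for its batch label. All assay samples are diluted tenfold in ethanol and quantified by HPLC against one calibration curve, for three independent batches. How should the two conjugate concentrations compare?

The detail to notice is that only one sample has met a filter, and a hydrophobic conjugate could in principle be retained on it by sieving or adsorption.

Sieving would require particles approaching the pore size. These micelles are 30–40 nm across, about a tenth of the 400 nm rating, and all the conjugate is inside them, so there is no precipitate to remove.

Adsorption would have to take up a meaningful share of the dose. The preparation holds 1.33 mg of conjugate and 15.6 mg of surfactant, so even a 5% loss would mean roughly 65 µg of conjugate staying on one small membrane. Hydrophilic PTFE is a low-binding material, and the surfactant, at roughly fifteen times its critical micelle concentration, keeps the conjugate solubilised and competes for surfaces. Because nearly the whole batch is filtered and collected together, any slight depletion of the first drops is averaged across several millilitres. Liquid left in the housing reduces the volume recovered without changing its concentration.

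Both samples are taken after evaporation, so they share any change in volume, and the tenfold ethanol dilution breaks up the micelles equally in each.

The filtered and unfiltered concentrations should therefore agree within ordinary assay variation, roughly a few percent, in all three batches. If the final volume is 5 mL, both will be about 0.27 mg/mL, corresponding to about 27 µg/mL in the diluted HPLC samples.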